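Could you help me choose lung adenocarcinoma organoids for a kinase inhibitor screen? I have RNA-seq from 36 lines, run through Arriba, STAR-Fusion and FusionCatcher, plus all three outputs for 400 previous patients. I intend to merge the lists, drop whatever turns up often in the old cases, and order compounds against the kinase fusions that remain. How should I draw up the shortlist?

Merging lists before counting is customary, but one program's repeated false calls can make a real kinase fusion look commonplace, and you would never order its inhibitor. Instead, label every call with its program. Shortlist pairs found by at least two. Then ask what fraction of previous patients had two programs agreeing on that pair within a sample. Start by excluding those above 10%, if that is well above your commonest driver's prevalence. Where only one program reports a pair frequently, discount its vote and review the others' evidence. These frequency rules are reasoned rather than proven, so try them on known positive lines.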